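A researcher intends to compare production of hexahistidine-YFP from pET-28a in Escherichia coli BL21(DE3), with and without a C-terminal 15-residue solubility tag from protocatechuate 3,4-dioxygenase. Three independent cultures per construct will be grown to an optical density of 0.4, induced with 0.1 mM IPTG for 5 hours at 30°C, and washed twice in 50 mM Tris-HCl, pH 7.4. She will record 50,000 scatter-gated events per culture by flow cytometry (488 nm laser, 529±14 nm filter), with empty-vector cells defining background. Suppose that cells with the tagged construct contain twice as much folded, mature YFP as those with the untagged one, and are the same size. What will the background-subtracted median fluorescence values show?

Background-subtracted fluorescence is proportional to the amount of mature YFP per cell, provided that each molecule gives the same signal. Could the tag shift emission away from the 515–543 nm window? That would require altering the chromophore's surroundings, which are buried inside the β-barrel. A 15-residue peptide on the flexible, exposed C-terminus is very unlikely to do so, and a shift of a nanometre or two would matter little against a twofold difference. Cell size and wash buffer are matched, and subtracting the empty-vector value removes autofluorescence. The tagged cultures will therefore show about twice the median fluorescence of the untagged cultures.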